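A step that makes or detects a molecule can also change it, and repetition reproduces the change.

In electrospray mass spectrometry, surfactants bearing one rhamnose sugar can give weak signals for versions bearing two, probably through sugar transfer in the ion source. Further injections cannot establish that the bacteria made both.

In synthesis, coupling amino esters through a sulfamide with heat and base can yield mixed stereoisomers, probably through reversible proton removal. Repeating the reaction under those conditions will not reveal that the starting materials were pure.

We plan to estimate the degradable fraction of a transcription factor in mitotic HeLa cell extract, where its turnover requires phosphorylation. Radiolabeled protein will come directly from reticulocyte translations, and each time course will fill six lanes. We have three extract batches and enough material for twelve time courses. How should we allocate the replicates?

Every replicate would share one reactive preparation, so all could agree and still be biased.

- The ion source or heated flask matches the translation reaction.
- Transferred sugar or inverted centres match phosphates added by lysate kinases.
- Miscounted products match a misleading pool of survivors.

In frog extract, prior phosphorylation speeds one muscle factor into a hyperphosphorylated state that avoids degradation. Whether this happens in HeLa extract needs testing, but it would make our estimate too low.

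Spend the twelve courses on six pairs, two per extract batch, using one lysate lot. For each pair, split a translation and expose one portion to bead-bound alkaline phosphatase for 30 minutes at 37°C. Desalt both on spin columns, removing the beads. Compare final levels within pairs, and use the treated values if they consistently show greater loss.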